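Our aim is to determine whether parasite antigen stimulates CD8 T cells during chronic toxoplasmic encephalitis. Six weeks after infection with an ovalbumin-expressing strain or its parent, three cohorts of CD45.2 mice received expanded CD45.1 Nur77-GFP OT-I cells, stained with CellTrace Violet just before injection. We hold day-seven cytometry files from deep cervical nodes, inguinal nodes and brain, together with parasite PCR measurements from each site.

These data arise through two processes: receptor signalling induces GFP temporarily, while each division halves the dye for good. By day seven, expanded cells can have matching GFP in both infections despite a roughly fivefold difference in the fully diluted fraction. Dilution will therefore decide the outcome. The reporter's failure is unexplained and narrowly documented, so we will check whether it separates our groups before using it.

We will gate donors on CD45.1, define complete dilution using unlabelled host CD8 cells, and compute F = 100 × fully diluted donors / all recovered donors. Within each node type, we will subtract the parental mean from the ovalbumin mean, blocking by cohort. A reproducibly positive difference will indicate antigen-dependent stimulation.

Fully diluted donors should accumulate in the brain only with ovalbumin. High parental F will flag bystander or culture-driven division.

Inguinal nodes will not serve as negative controls, because they can match cervical nodes even when parasite DNA is scarce. Since divided cells recirculate, we will not infer where recognition occurred.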